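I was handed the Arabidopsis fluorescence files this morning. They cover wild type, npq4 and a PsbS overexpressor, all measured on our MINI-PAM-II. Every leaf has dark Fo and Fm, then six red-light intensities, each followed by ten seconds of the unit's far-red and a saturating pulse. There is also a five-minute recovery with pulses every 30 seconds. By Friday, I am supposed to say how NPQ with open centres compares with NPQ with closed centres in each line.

I could put the exported Fo′ straight into a spreadsheet, but it was recorded with far-red on, whereas Fo was not. On this model, far-red can nudge up the measuring light. If the true drop from Fo is only several percent, a 2% inflation would cost me something like a third of the answer.

So my first job is at the instrument. I'll restore the settings, mount an inert fluorescent standard and find g, the signal with far-red on divided by the signal with it off. A leaf won't do, since its centres respond to far-red. A non-fluorescent blank will reveal any additive offset. Unless g is 1, I'll divide everything recorded under far-red by it.

Next comes photosystem I fluorescence, which also makes NPQ look smaller. I have no measurement for our detection band, so I'll subtract 30% of Fo from every reading and rerun with values on either side.

Then I can compute NPQclosed = Fm/Fm′ − 1 and NPQopen = (Fo/Fo′ − 1) × Fm/Fo. Forgetting that last factor would shrink the open value fivefold or more. I must also confirm that the Fo′ column was measured, because a value derived from Fm′ assumes the equality I'm testing.

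Could relaxation during reopening fool me? I'll extract F′ just before each pulse and regress Fm/F′ − 1 on NPQclosed. The open reading comes first, by under a second, so relaxation can't make it the less quenched one. The slope should agree with NPQopen/NPQclosed, and the intercept should approach Fm/Fo − 1. I'll keep only reopened points, drop anything under actinic light and repeat the fit for the recovery series. Each leaf gets its own line, since photoinhibition and state transitions can shift intercepts.

Roughly two-thirds would be plausible for wild type, with the mutant lower and the overexpressor higher. Those expectations are only a sanity check, and I won't claim a mechanism, since that remains unsettled.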